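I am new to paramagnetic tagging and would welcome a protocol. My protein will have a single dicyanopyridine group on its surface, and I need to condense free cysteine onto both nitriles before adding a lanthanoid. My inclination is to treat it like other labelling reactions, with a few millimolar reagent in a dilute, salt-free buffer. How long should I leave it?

Use 0.5 M cysteine with 300 mM NaCl, and leave it for 30 minutes. That converts both nitriles on GB1 and gives almost full conversion on ERp29 and maltose binding protein, making it the place to start with yours.

Waiting overnight is a poor substitute. At 10 mM cysteine, tagged GB1 still has both nitriles the next morning if salt is absent, and still has one if 300 mM NaCl is present. The salt might act by damping repulsion involving cysteine's charged carboxylate.

After attaching the dicyanopyridine, wash out excess reagent by exchanging into 50 mM Tris-HCl, pH 7.5, plus 300 mM NaCl. Set up the condensation in this buffer at 25 °C, with 50 µM protein, 0.5 M cysteine and 10 mM TCEP, which prevents cystine precipitation. Readjust the pH to 7.5.

Afterwards, measure the intact mass, allowing 104 Da for each cysteine added. Lower the salt and add your lanthanoid only when the protein is 208 Da heavier than it was before the condensation.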